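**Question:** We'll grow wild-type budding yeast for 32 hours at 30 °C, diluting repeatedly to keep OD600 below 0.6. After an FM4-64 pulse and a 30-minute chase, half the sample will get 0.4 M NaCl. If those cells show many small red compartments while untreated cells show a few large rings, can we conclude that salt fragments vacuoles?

**Best answer:** A long culture followed by a short, fixed wait raises the possibility that slow cells are being judged before they've finished. With this dye, material still in transit can resemble vacuole fragments. Early stationary wild type needs about three hours of chase, and pep4Δ and atg15Δ at that stage are slower still, so each needs its own timing.

That error requires cells slower than those the protocol was designed for, and you have none. Repeated dilution keeps your wild type in log phase, where half an hour is enough. The dye will have arrived before you add salt.

So yes, that result would support fragmentation. Keep the 30-minute chase and score the cells as planned.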